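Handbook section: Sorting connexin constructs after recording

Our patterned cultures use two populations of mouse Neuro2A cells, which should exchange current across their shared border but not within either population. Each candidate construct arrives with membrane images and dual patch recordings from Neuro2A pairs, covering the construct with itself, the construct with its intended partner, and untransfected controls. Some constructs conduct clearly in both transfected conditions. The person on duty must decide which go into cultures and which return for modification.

1. Return every construct that reproducibly self-couples above background for redesign, because it will connect cells within one population.
2. Note the recording host on the form, and request no second assay. Retesting is warranted when a mammalian project has only frog oocyte evidence of self-coupling, which may not carry over. These recordings come from the very line we culture, so they settle the matter.
3. Release pairs whose members reach the membrane, conduct together and remain at background alone, provided the error bounds exclude leakage that would blur the pattern.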